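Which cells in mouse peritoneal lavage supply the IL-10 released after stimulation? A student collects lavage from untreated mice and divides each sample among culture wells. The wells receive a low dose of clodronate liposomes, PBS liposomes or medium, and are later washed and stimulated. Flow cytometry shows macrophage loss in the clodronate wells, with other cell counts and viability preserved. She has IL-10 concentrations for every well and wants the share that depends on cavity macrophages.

Attribution follows from which cells the liposomes can reach. Injected intraperitoneally, even 0.0625 mg enters the circulation and removes most Kupffer cells, whose TIM4-negative replacements later disguise the loss. Here, exposure began in culture, so no liver or omentum could contribute, and ordinary subtraction applies.

Let C be IL-10 with PBS liposomes and D be IL-10 with clodronate. C includes macrophage-dependent and independent production, while D retains the independent part. The dependent share is therefore approximately (C − D)/C, including production that macrophages induce in neighbouring cells. Calculate it for each donor and summarise across mice.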